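An unmarked chronic filamentous phage can vanish from most bacterial populations serially passaged without fresh hosts, even when infection initially speeds growth and the medium selects for the receptor plasmid. Hosts also evolve faster growth on their own, so anyone who simply dilutes infected cultures and watches growth can unknowingly end up studying phage-free bacteria.

Freeze samples and test every population regularly, including uninfected controls. A workable assay is to spot 2 µl of cell-free filtrate on a 0.7% LB agar overlay containing 200 µl of uninfected ancestral culture. Follow negative spots with PCR for phage genes.

For M13 in E. coli CSH22, diluted 1:100 daily in minimal medium in microplates, reliable persistence depends on a supply of susceptible ancestral hosts. To maintain the phage, combine 196 µl of medium, 2 µl of the previous culture and 2 µl of a 1:100 dilution of overnight uninfected ancestor at each transfer. This gives about 1% fresh hosts. About 50% also works, but replaces half the evolving population. Either adds gene flow and horizontal transmission, so supplement uninfected controls equally. Retained phage can also evolve to harm the ancestor. Assay it on both ancestral and co-resident hosts, because growth of the latter can hide that harm.

Why resident cells fail to sustain the phage isn't established. Phage-free daughters, which arise through imperfect inheritance, may accumulate, or resistant mutants may take over. Selecting for a plasmid guarantees neither a working receptor nor infection.

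With another phage–host pair or dilution regime, neither frequent loss nor the sufficiency of 1% should be assumed, so default to monitoring. Spot diluted filtrates from starting and current populations. If titres fall, challenge PCR-negative colonies with ancestral phage. If they are susceptible, restart from phage-positive stock with and without 1% ancestor. If they are resistant, consider a selectable phage marker, since supplementation may keep phage in the well while most evolving cells stay uninfected.

No supplement is needed for a single overnight phage preparation, or when free phage already move onto fresh hosts daily. Plain dilution is also right when persistence in a closed population is the question, since loss is then a result. Otherwise, add 1% ancestor if your setup matches the M13 regime above. In other systems, keep your protocol while titres hold, and try the supplement in parallel, or on cultures restarted from phage-positive stock once testing shows loss.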